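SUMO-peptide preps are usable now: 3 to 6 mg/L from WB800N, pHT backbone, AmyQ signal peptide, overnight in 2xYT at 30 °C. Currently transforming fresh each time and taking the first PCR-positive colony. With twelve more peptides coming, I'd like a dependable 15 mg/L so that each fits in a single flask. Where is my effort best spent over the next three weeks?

Start by screening clones and banking the best, then improve the signal peptide and medium. Taking the first PCR-positive colony leaves yield to chance. WB800N carries chromosomal bla, ColE1 and disrupted cat sequences where pHT plasmids can recombine, and an integrant passes PCR while potentially making less protein. Your yields alone don't show whether this is happening. Clone choice should improve consistency, while reaching 15 mg/L will probably also take better secretion or denser cultures.

1. In week one, compare 12 restreaked clones of one construct in small cultures, measuring secreted fusion by gel or dot blot against a purified standard. Confirm free plasmid in the best three by running lysozyme minipreps, uncut and digested, beside the original plasmid and a host-only prep. Rescue into E. coli is a weaker fallback. Freeze single-use glycerol aliquots and start every run from those, rechecking the plasmid if yield falls.
2. In week two, compare 2xYT with Terrific Broth and a super-rich Bacillus medium, each at 0.1 and 1 mM IPTG added around OD600 0.8. Keep 30 °C, use baffled flasks filled to 10 to 15%, and sample at 8, 16, 24 and 36 hours. Blot the cells too. Accumulated precursor suggests a secretion limit, whereas product that peaks and disappears suggests proteolysis and calls for an earlier harvest.
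3. In week three, repeat the winning condition in three independent flasks at working scale, then try two new peptides, including an awkward one. Judge by purified yield and check intact mass, because losing a few residues barely shifts a SUMO fusion on a gel.

Start a signal peptide swap in week one too. Try YoaW first, as it can give severalfold more StrepII-SUMO fusion than AmyQ. AprE, AmyE and YncM are other candidates. The winner depends on the fusion's N-terminus, so compare against AmyQ on yours.

If many clones lack free plasmid, move to the markerless host KO7 before transforming the twelve constructs. Also check your column flow-through now if you use nickel resin, since spent medium interferes with binding and buffer exchange could recover yield immediately.

For each new peptide, screen four to six clones and bank one with verified free plasmid. If some stall at 8 to 10 mg/L, a second flask will cost less than further optimisation.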